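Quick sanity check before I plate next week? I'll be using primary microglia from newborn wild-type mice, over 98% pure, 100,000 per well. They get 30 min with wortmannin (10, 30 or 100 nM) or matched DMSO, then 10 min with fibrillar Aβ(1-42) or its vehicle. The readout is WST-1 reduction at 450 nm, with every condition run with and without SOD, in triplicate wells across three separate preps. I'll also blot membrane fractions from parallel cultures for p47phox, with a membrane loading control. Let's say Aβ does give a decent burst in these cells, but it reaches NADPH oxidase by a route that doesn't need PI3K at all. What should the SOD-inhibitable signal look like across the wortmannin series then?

Wortmannin enters cells quickly and binds covalently to PI3K, inhibiting it at low nanomolar concentrations, so your series should run from substantial to essentially complete inhibition. WST-1 is reduced outside the cell by superoxide, and subtracting the matched SOD wells isolates that component from other reduction.

Dying cells would also make less superoxide, so could wortmannin lower the signal just by poisoning them? It would have to disable a sizeable fraction within about 40 minutes at 100 nM or less. That is a brief exposure at ordinary working concentrations. Cell death from losing PI3K survival signalling generally takes hours, and broad off-target effects need higher doses, so I wouldn't expect toxicity to shape this curve.

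If Aβ reaches the oxidase without PI3K, the SOD-inhibitable signal should therefore be essentially flat across the series. Aβ plus DMSO will give a clear rise over vehicle, and Aβ plus 10, 30 or 100 nM wortmannin will give about the same rise, with scatter between preps but no consistent downward trend. Wells without Aβ should stay near baseline, and SOD should remove the evoked increase to a similar extent at every dose.

The blots should agree, with Aβ increasing membrane p47phox relative to your loading control by a similar amount with or without wortmannin. Average the triplicates within each prep and compare each dose with that prep's DMSO response, which should put all three doses near 100%.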